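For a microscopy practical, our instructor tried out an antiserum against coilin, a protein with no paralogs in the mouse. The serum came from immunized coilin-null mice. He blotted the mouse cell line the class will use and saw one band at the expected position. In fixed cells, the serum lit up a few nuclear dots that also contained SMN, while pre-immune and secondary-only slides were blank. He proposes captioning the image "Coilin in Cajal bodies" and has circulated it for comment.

The caption is a reasonable reading of these slides. Coilin is the standard marker of Cajal bodies, the dots contain a second known component, and the blot supports expression in the very cells being stained.

Agreement with a compartment marker becomes inadequate when the antigen has close relatives living in that compartment. Raising the serum in a knockout does not remove the risk, since tolerance to the remaining relatives can fail. An abundant relative can then dominate the image wherever the intended protein is scarce, and the pre-immune slide will still be blank. That situation calls for measuring each family member and staining cells that lack them.

Mouse coilin has no paralog, so that explanation has no candidate here. There are no family members to quantify or to adsorb the serum against, and his routine controls suit a teaching demonstration of an established localization.

He should keep the caption and run the practical as planned. Students should acquire the channels sequentially, hold exposure constant across the controls, and score the dots containing both proteins.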